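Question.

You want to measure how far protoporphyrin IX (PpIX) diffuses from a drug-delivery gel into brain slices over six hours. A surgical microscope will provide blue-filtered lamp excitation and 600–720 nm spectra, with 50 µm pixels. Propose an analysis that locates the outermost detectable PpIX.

Model answer. The boundary lies where the signal is smallest relative to an uncertain background. Prescribing an uncertain component transfers its error to the estimate. Thus, assuming that two viral reporter colours contribute equally, when they don't, undercounts the genomes founding a plant cell's infection.

The comparable assumption here is a background that only falls, like autofluorescence. Reflected lamp leakage can be stronger and make it rise. Excluding that possibility increases uncertainty and probably lowers faint PpIX estimates, so penetration would look too short.

I would fit each pixel with nonnegative PpIX and photoproduct spectra plus a straight line of unrestricted slope, checking residuals in untreated slices. I would then draw the boundary around pixels whose PpIX amplitude exceeds their own 99.99% confidence half-width.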